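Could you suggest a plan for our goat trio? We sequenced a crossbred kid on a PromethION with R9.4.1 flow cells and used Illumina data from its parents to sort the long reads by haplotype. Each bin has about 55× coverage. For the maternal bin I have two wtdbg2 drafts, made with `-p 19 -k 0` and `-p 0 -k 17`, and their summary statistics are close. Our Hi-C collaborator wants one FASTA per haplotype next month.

Most people would send the top-scoring draft, but that can throw away sequence that only the runner-up assembled. Your first setting uses homopolymer-compressed k-mers and your second uses ordinary ones. They probably detect different overlaps among noisy reads, and sorting by parent leaves that noise in place.

Work within each bin, so that the haplotypes stay separate. Run BUSCO identically on both drafts and list the genes complete only in the weaker one. Their share of all genes searched is roughly the most completeness you could gain. Align the drafts too, looking for contigs that bridge the other's breaks.

If you find neither genes nor bridges, send the better draft after polishing. Otherwise, run quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other's N50.

Support for this comes from one aphid genome, so judge your merge against both inputs at equal polishing. Require better completeness and contiguity, little extra duplication and a believable size. Then polish it, and ask your collaborator to check the joins against Hi-C contacts.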